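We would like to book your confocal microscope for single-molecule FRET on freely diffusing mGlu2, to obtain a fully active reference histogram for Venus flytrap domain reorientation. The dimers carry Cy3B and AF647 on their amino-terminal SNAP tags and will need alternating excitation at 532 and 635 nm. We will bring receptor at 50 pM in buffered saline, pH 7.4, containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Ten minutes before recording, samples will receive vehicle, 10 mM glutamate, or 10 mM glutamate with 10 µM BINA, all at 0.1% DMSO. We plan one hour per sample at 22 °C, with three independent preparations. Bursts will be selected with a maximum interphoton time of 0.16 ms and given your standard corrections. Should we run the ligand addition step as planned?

For a fully active reference, what matters is how much of its time the receptor spends reoriented once its sites are filled. Your 10 mM glutamate is far above the micromolar concentrations needed for binding, but an occupied receptor without G protein can still visit the resting arrangement. BINA binds in the transmembrane domain and favours the active arrangement, so the combination is the sensible candidate. With amino-terminal SNAP tags, you should see the population move toward lower FRET.

Could such strong, sustained stimulation erode that population over an hour? In cells I would worry about desensitization and internalization, but your dilute, solubilized receptor has no working machinery for either. Deterioration in detergent is more relevant, because BINA needs a properly folded transmembrane domain. However, LMNG with CHS and GDN is a mild, stabilizing mixture, and you are working at 22 °C. The subunits are also disulfide-linked, so dilution to 50 pM should not separate them, and alternating excitation lets us reject molecules with a missing or bleached acceptor that might otherwise pass for active ones.

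BINA is hydrophobic, so micelles will take up some of it. Still, you have little detergent, 10 µM is well above its usual submicromolar effective range, and bound glutamate strengthens its binding. The receptor is much too dilute to deplete either ligand, and ten minutes should be ample at these concentrations. DMSO is low and matched across samples. Glutamate from an ordinary neutralized stock will leave the pH alone, and neither ligand absorbs appreciably at our laser wavelengths, so I see little room for an optical change masquerading as a conformational one.

I am fairly confident that the combination will give you the active endpoint for flytrap reorientation, though the histogram will not itself measure G protein coupling. Your vehicle and glutamate samples will show how far each ligand moves the population, and the three preparations will show how reproducibly. Yes, run the addition as planned, and use glutamate with BINA as your reference.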